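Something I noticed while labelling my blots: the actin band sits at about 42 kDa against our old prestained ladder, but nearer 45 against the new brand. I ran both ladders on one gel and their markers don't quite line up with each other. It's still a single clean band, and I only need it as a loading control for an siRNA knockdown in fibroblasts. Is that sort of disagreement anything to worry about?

No, that's normal. The dyes attached to prestained markers change how they migrate, and manufacturers use different proteins, dyes and calibration conditions, so a few kDa of disagreement is common. Your gel with both ladders already shows that the difference lies in the markers, and a single clean actin band at 42 to 45 kDa is fine as a loading control.

Label the marker positions for the ladder you actually ran, note the brand, and call the band actin. If the datasheet lists different apparent sizes for different gel and buffer systems, use the ones that match yours.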